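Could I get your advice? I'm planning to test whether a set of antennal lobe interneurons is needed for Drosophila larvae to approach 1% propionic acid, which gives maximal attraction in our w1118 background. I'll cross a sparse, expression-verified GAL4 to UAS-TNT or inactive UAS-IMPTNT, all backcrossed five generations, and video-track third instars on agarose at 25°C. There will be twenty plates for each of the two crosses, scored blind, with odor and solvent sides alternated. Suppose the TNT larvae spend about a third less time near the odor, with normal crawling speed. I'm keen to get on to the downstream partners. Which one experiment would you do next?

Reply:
The best next experiment depends on what else could cost you a third of the response. A motor defect is the usual worry with TNT, but normal crawling speed argues against general weakness, and your tracks already contain the turns and head casts. A change in steering toward the odor could well be part of the phenotype, so that doesn't call for new animals.

Concentration matters too, since antennal lobe interneurons can adjust gain, and silencing them might shift the attraction peak away from 1%. A dilution series would distinguish a shifted curve from a flattened one, but either would mean that normal attraction at this dose needs these cells. Stray driver expression also ranks fairly low, given that the line is sparse and you have verified its pattern.

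What I can't dismiss is that nothing yet shows the deficit depends on GAL4. Both crosses carry the driver, and only one carries an active toxin gene. UAS transgenes can express weakly on their own, depending on where they sit, and because TNT is an enzyme, a little in sensory or central neurons could cleave enough synaptobrevin to blunt chemotaxis while sparing crawling. IMPTNT cannot reveal this, because its leak would be harmless. Backcrossing removes neither leak nor an effect of the insertion itself, and checking the driver's pattern says nothing about either. Your predicted result could therefore appear with the interneurons working perfectly.

I would next cross UAS-TNT and UAS-IMPTNT each to your w1118 stock and test those driverless larvae alongside the original two genotypes, on the same days, with the same blinding and twenty plates each. The comparison that matters is whether the gap between TNT and IMPTNT is clearly larger with the driver than without it. I think it more likely than not that your effect will hold, but leak is a real risk with a partial deficit. If the driver widens the gap, go on to the downstream partners.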